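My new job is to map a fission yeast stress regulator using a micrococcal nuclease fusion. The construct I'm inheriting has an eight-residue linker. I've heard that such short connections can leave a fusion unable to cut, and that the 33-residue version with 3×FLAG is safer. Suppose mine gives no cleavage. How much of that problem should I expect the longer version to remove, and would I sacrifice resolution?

I should build the long version and test it beside the short one, without promising a rescue. Among budding yeast general regulatory factors, shortening either changes little or, in bench experience, abolishes cutting. There, the long linker costs no sharpness, and Rap1 requires it. For my organism, that is a reason to check, and gives me no rescue rate.

A silent fusion might be unable to reach DNA, or might be unstable or inactive. Restoring FLAG also adds charge, so even success wouldn't prove that length was responsible.

I'll put both fusions and free MNase through a calcium time course, run the DNA on agarose, and blot for MNase. A missing or degraded fusion gets rebuilt, and an intact short one that won't cut gets dropped.

Timing needs checking too. I'll start around 30 seconds, looking for reproducible peaks with strong motifs, reading direction only from one-sided cuts, and leaving late, poor-motif peaks for independent validation. The 33-residue construct will be my working choice, and I'll book sequencing once it cuts.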